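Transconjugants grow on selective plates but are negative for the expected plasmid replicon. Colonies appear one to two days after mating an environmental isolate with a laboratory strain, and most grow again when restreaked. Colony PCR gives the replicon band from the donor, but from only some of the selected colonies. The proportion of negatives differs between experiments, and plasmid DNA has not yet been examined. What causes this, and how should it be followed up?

The likeliest explanation is a mixture of real transconjugants and unreliable colony PCR, or transfer of the resistance on another element. Environmental isolates often carry several plasmids, transposons or integrative elements that a single replicon assay misses. The other main possibility is a parent surviving selection, especially a donor mutant resistant to the counterselection, although that should normally retain the replicon.

Purify about ten negatives and a few positives on fresh selective plates. Using extracted DNA, test for the replicon, the resistance gene and a recipient-specific marker, with 16S as an amplification control and both parents alongside. Also plate each parent alone after a mock mating.

If the replicon now appears, switch to diluted boiled lysates for screening. If colonies prove to be donor, add a second counterselection. Recipients lacking the resistance gene suggest spontaneous mutants, particularly if the recipient-only plates show similar numbers, so raise the drug concentration and plate fewer cells. With clean control plates, suspect a different transferred resistance gene.

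Recipients carrying the gene without the replicon point to another vehicle. Sequence two or three, plus the donor, using long reads from total DNA, since minipreps often lose large plasmids. This will distinguish a second plasmid from a chromosomal insertion. S1-PFGE with a resistance gene probe is the fallback. Freeze the colonies early, before further passage changes them.

If the gene has changed plasmids and transfer is rare (around 10^-7 per donor or lower), the recipient strain may influence which products you recover. This may not hold for your isolate, so check with a second recipient lineage in parallel before naming a main route.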